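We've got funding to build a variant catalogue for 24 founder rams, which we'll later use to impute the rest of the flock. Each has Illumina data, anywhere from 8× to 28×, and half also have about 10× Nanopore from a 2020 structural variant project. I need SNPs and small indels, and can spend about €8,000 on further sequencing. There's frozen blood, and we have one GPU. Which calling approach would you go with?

I'd spend the money bringing every ram to about 25× Illumina, then call with DeepVariant and joint genotype with GLnexus. Founder errors propagate through imputation, and your main weakness is missed heterozygotes in the 8× animals. Nanopore reads from 2020 are poor for small indels, and hybrid calling half the rams would make quality more uneven. After the top-up, adding 10× of those reads can blur clean Illumina evidence and give worse calls than Illumina alone, so consider it only for rams left below roughly 15×. That may not hold for sheep or every caller, so first call one such ram both ways and check against independent genotypes, including indels.

If your average is now around 16×, you need roughly 600 Gb, or 750 Gb allowing for losses. That should fit €8,000 on a NovaSeq X, including PCR-free 2 × 150 libraries from the blood, but get quotes. If money is tight, aim for 20×, starting with the shallowest rams and those with the most descendants.

Align everything to one reference, such as ARS-UI_Ramb_v2.0 or its update, with BWA-MEM2. Confirm that old and new reads come from the same animal before merging, and mark duplicates by library. Run the DeepVariant WGS model with gVCF output, allowing several hours per ram on your GPU machine, then use the GLnexus DeepVariantWGS preset. The model is human-trained but generally transfers well to livestock. GATK joint calling with hard filters is a sound alternative if you already have it running.

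As a starting point, mask genotypes below GQ 20 and drop sites with over 10% missingness, more than twice the usual depth or gross heterozygote excess. Keep well-supported singletons, because one ram's private allele may be common in his offspring. Check against any SNP chip genotypes, then phase with Beagle, lowering its effective population size to a few hundred.

The Nanopore data are most useful for phasing, since 24 animals make a small panel. To use them, run WhatsHap and pass its phase sets to SHAPEIT4 instead. Put any leftover money into sequencing some ewes, whose haplotypes the rams may not carry, and test imputation by masking known genotypes in a few offspring.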